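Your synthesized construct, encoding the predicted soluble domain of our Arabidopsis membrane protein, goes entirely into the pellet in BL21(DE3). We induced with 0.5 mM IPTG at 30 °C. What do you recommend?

I'd first try slower expression: grow to an OD600 of about 0.6, cool to 16 to 18 °C, and induce overnight with 0.1 mM IPTG. Compare total, soluble and pellet fractions, making sure lysis is complete, since unbroken cells mimic inclusion bodies. Lyse in about 300 mM NaCl and 10% glycerol, at least one pH unit from the pI.

If it remains insoluble, work through these:

1. Check the boundaries against the AlphaFold model. Leftover transmembrane residues, a signal or transit peptide, or a cut through a folded element can each cause complete insolubility. Try three or four versions with different ends.
2. Check which side of the membrane the domain normally faces. An extracellular or lumenal domain may need disulfides, so try SHuffle cells or periplasmic export. If it is heavily glycosylated, secretion from insect cells or Pichia is a better bet.
3. Add a cleavable N-terminal MBP or SUMO fusion. Confirm by gel filtration that it stays unaggregated after cleavage.
4. Wash the pellet with mild detergent. Release of the protein suggests membrane association through a hydrophobic patch.

As a fallback, dissolve the inclusion bodies in 8 M urea or 6 M guanidine, purify, and screen refolding by dilution. If you only need an antigen, the denatured material is often sufficient.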